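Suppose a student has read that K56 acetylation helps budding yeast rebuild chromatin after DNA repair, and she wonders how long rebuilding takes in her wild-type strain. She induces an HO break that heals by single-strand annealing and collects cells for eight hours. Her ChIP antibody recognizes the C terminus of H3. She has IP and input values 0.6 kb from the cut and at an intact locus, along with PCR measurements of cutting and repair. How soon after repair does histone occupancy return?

The mention of K56 should make you pause. When people follow the acetyl mark itself at a repaired yeast break, they can miss deposition altogether, since sirtuins appear to take the mark off almost as it arrives. Seeing even a brief rise then takes an inhibitor such as nicotinamide.

But ask what her antibody binds. It recognizes the C terminus of H3, which is there whether lysine 56 is acetylated or not. A histone that is deposited and promptly deacetylated still counts. She needs no inhibitor, and she can carry out a standard occupancy analysis.

First, she checks that cutting was efficient. Cells that escaped the cut keep their nucleosomes and make any dip look shallower.

Second, she plots the repair product against time, which gives her the clock against which to judge reassembly.

Third, she divides the H3 IP by its input at each locus and time. Using the matching input matters, because resection changes how much DNA is available near the break.

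Fourth, she divides the value near the break by the value at the intact locus, to correct for differences in IP efficiency between samples. She then scales the series so that the sample taken before cutting equals one.

Fifth, she lays that curve over the repair curve. She should expect H3 to fall as the ends are processed and to recover with repair. The interval between half-maximal repair and the halfway point of H3 recovery is a reasonable estimate of the lag.

Finally, she repeats the time course with independent cultures and reports the spread, claiming no finer timing than her sampling allows.

She can take the outcome at face value. If H3 returns to its starting level, occupancy has been restored. If it stays low after the product has formed, reassembly is lagging behind repair.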